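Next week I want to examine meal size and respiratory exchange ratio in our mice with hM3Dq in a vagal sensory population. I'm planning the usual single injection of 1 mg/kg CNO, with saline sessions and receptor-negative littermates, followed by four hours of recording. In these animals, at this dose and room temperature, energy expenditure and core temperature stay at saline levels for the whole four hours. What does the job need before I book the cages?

First I need to settle the dose, which means asking whether it leaves expenditure and temperature normal for as long as I'll be measuring. It does, in these same mice and under the conditions I'll use.

I ask because of the BDNF neurons in the medial nucleus of the solitary tract. Activating those in males with about 1 mg/kg cools the animals and lowers their expenditure, making a feeding result hard to interpret. With that preparation I'd run a dose series and expect to end up at 0.03 mg/kg.

Here I have no suppression to separate from the meal effect. Whether cooling reduces eating or follows it makes no difference when my mice don't cool. Borrowing the lower dose from another circuit could just cost me the response.

I'll retain the planned controls and save the expenditure and temperature traces with the meal records. As always, I'll read the exchange ratio beside intake, since eating less pulls it down. I'm booking the cages and staying with 1 mg/kg.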